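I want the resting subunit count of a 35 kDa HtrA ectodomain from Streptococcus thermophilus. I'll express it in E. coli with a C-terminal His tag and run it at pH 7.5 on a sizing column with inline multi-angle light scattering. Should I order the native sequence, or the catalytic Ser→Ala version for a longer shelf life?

**Best answer:** Most people would worry that a flexible protein elutes misleadingly early, but your light scattering gives mass regardless of shape.

The bigger issue is that one option edits the thing being measured. A change intended to silence a protein can also shift how it associates, and the product may still look perfectly well behaved.

Here the edit could inflate your count, because an HtrA ectodomain that normally stays single can emerge largely as hexamers once its serine is replaced. This is established for just one enzyme and is unexplained, so washing out bound peptides wouldn't clear the mutant of suspicion.

Order the native sequence, since Gram-positive ectodomains can be purified with their activity intact. Check that yours is full length on a gel and cuts β-casein (10 µM each, 37°C), then measure it without substrate at 10, 50 and 200 µM. A monomer would be unsurprising, despite the family's reputation for trimers. Adopt the mutant later only if it matches at the same loads.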